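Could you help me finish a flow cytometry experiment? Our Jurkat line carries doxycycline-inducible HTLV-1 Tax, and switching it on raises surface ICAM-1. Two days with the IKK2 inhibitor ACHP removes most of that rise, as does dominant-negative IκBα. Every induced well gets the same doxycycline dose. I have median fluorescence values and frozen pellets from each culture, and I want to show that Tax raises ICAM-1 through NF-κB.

Your fluorescence values reflect both how much Tax the cells contained and how well it signaled. In T cells, NF-κB helps keep Tax protein stable, so both blockers could deplete it at a fixed doxycycline dose. Their agreement therefore cannot establish the route. Labs differ on this effect, so check your line.

1. Measure Tax in the pellets by western blot, within the linear range. Measure its mRNA too, remembering that steady mRNA can accompany falling protein.
2. If Tax fell, run a doxycycline dilution series without blockers, harvesting at the same time. Plot ICAM-1 fold change against measured Tax protein.
3. Read off the expected fold change at each blocked sample's Tax level. This is the comparison that decides the question.
4. Calculate the fraction retained as (observed fold change − 1) / (expected fold change − 1).

A result near one means Tax depletion could explain your data, while one well below one supports a further role for NF-κB. If expected induction is close to baseline, the comparison cannot decide.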